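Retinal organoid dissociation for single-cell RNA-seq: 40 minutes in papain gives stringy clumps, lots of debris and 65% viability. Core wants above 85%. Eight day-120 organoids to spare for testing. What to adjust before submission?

I'd add DNase and make the trituration gentler first. Stringy clumps are DNA from ruptured cells, which traps more cells and invites harder pipetting. Forty minutes in papain is not unusual at day 120, so shortening it alone may not help.

1. Choose organoids with a bright, laminated rim. Trim off RPE and non-retinal tissue, cut them into small pieces and rinse away any necrotic core, since those cells are dead before you start.
2. Use about 20 U/ml papain, activated with cysteine and EDTA at 37°C, with roughly 100 U/ml DNase I in a buffer containing magnesium and calcium. About 1 ml per pair is plenty. Don't vortex the DNase.
3. Digest at 37°C with gentle rocking, then give about ten slow strokes with a wide-bore P1000 and a few with a standard tip. If pieces resist, let them settle, collect the released cells and digest only the remainder further.
4. Stop with ovomucoid inhibitor containing DNase, and spin at 200 to 300 g for five minutes. Spinning through an albumin and ovomucoid cushion helps clear debris.
5. Wash twice in cold PBS with 0.04% BSA to remove DNase and EDTA, pass through a 30 to 40 µm strainer and keep on ice. Aim to load within 30 minutes.

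Use six organoids as three pairs, digested for 20, 30 and 45 minutes, and compare viability, clumping and live cell yield. Count with acridine orange and propidium iodide, because trypan blue counts are unreliable with debris and small retinal cells. Low viability at every time suggests dead cores or rough handling, whereas a steady decline suggests overdigestion. Save the last pair for a full rehearsal, including the wait before loading.

If you reach only 75 to 85%, try magnetic dead cell removal or a gentle live sort, accepting some cell loss and possible bias against fragile types. If that fails, single-nucleus RNA-seq on snap-frozen organoids avoids the viability requirement.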